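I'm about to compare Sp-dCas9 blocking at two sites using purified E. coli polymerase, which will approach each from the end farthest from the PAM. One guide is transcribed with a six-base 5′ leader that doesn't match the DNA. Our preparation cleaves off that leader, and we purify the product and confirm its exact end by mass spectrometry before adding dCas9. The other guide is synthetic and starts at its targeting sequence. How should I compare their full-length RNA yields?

Compare them directly. A six-base unpaired leader weakens PAM-distal blocking when it remains on the guide in the bound complex. Yours is verifiably gone before loading, so both preparations are ordinary guides. Bind dCas9 to equal occupancy at the two sites, and run replicate single-round reactions with the same transcription time and the same GreB conditions. Divide each full-length yield by that template's yield without dCas9, and take the lower ratio as the stronger block. Some leakage is normal from this direction. Keep both guide preparations as they are and run the comparison.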